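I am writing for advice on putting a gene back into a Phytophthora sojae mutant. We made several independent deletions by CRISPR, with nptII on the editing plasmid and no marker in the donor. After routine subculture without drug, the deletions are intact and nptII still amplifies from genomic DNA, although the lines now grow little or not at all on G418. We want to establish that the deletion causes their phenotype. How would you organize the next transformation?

Your phrase "little or not at all" describes two very different kinds of recipient. A little growth suggests that nptII is only partly silenced, and such a line can crowd your plates with false positives. A line with no growth and no transcript can go through G418 selection again. Ruling it out because the DNA remains would waste a useful recipient, since newly delivered nptII still works there.

Spend most of your effort on telling these apart. Plate every mutant on 50 μg/ml G418 alongside wild type and a resistant line, and set aside any that grow, however feebly. Test the remainder by RT-PCR, including actin and the resistant line as controls, and keep only those with undetectable nptII transcript.

Next, rehearse the transformation without plasmid. The protoplasts must regenerate well in the absence of drug and yield no colonies in its presence. If a line fails, choose another, or continue drug-free subculture and test again. Persistent background calls for a different selection, such as oxathiapiprolin, as would a mutant in which nptII had replaced the gene. Do this for every recipient, because the evidence covers very few lines of one strain and does not show that they transform as efficiently as wild type.

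Then deliver the complementing construct with fresh nptII plasmid, again selecting at 50 μg/ml. Protect the construct from lingering Cas9 and guide by making synonymous changes in the original guide sites. Provided a parallel no-plasmid plate stays clear, regard the colonies as probable transformants, purify them through single zoospores and genotype them.

Finally, measure the restored gene's transcript against wild type at its usual stage of expression before you interpret phenotypes. At some loci, most correct replacements are silent. Use a first batch to size the screen, dividing the lines you need by the product of the fraction correctly edited and the fraction of those that express.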